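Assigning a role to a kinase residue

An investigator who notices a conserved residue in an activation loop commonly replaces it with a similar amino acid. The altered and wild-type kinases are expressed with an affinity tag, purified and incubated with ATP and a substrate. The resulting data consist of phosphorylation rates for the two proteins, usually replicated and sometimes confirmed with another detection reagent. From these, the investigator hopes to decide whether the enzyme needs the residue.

A direct comparison assumes that the tag influences both proteins equally. Yet one mutant can be active when fused to maltose-binding protein (MBP) and nearly inactive when fused to glutathione S-transferase (GST), even though wild type accepts both. Stabilization by MBP and dimerization through GST are possible, unproven explanations. Replication and alternative detection leave the construct unchanged and so cannot expose the problem.

The most valuable measure is therefore to vary the tag. Produce wild-type, mutant and kinase-dead proteins with each of two tags in parallel, before investing in other substitutions. Also cleave and remove the tag from a sample of each, recognizing that differences established during expression may survive cleavage.

Determine autophosphorylation and substrate phosphorylation rates side by side, under linear conditions and with equimolar enzyme. For each format, calculate R = (M − D) / (W − D), where M, W and D are the mutant, wild-type and kinase-dead rates. Weigh differences in R against the variation among independent preparations.

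The residue is required in vitro if R is always close to zero, and the substitution is tolerated if activity always persists. Disagreement indicates a construct-dependent effect and calls for examination of aggregation, stability and activation-loop phosphorylation. The last needs direct detection, as phosphomimetics can be disruptive in themselves. A conclusion from one format remains provisional and should specify the tag.

Finally, test complementation of a null background using the native promoter, a wild-type control and comparable protein abundance. An active fusion may correspond to a mutant that fails to rescue, although such failure can arise from regulation as well as catalysis.

Support for these precautions is limited. The frequency of tag-dependent verdicts, the more faithful tag and the benefit of cleavage are all unsettled. Where untagged protein and in vivo results already agree, the concern is small.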